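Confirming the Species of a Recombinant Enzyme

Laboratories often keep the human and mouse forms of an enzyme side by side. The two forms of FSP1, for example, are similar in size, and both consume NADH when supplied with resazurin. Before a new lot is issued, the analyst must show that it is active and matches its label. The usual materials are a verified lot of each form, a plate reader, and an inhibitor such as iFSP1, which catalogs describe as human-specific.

A selective inhibitor distinguishes two enzymes best at a concentration between their IC50 values. Adding a large excess and requiring one enzyme to be unaffected can therefore reject sound material. Although iFSP1 is human-specific in cells, its selectivity in the purified NADH/resazurin assay is only about 40-fold, with IC50 values near 0.33 μM for human and 13 μM for mouse. A 30 μM dose leaves approximately 1% and 30% of their respective activities.

Begin by titrating both verified lots under the exact conditions of the release assay. Cover about 0.01–100 μM where solubility permits, and hold substrate concentrations constant because they can affect IC50. Express blank-corrected rates as fractions of the solvent control, and fit:

fraction remaining = 1/[1 + ([I]/IC50)^h]

Here [I] is the inhibitor concentration and h is the Hill slope, which should be assumed to equal 1 only for planning.

Then make the most consequential choice, the test concentration:

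test concentration = √(human IC50 × mouse IC50)

For iFSP1 this is about 2 μM, at which human enzyme should retain around 14% of its activity and mouse enzyme around 86%. Where an existing procedure mandates 30 μM, start with limits of at most 10% for human and 15–50% for mouse, regard the outcome as weak evidence, and add a low-dose well.

Refine the limits through independent runs carrying both references, and verify that the ranges do not overlap. Examine doubtful lots by complete titration or intact mass. Calibrate supposedly species-independent controls separately as well. CP1, for instance, inhibits mouse FSP1 roughly 15 times more potently than human FSP1, a difference its binding affinities do not predict.

These potencies derive from one laboratory, and the starting limits have not been validated. Local curves take priority, particularly with other constructs or acceptors. How iFSP1 inhibits the mouse protein remains unresolved, and the effect does not justify its use in rodent cells or animals.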